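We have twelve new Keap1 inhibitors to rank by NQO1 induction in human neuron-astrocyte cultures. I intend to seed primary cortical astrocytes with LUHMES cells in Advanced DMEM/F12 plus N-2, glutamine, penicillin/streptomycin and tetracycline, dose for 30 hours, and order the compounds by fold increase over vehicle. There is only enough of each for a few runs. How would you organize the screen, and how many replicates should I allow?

Establish which medium lets your astrocytes respond before you spend any new compound. Yours drives up their basal NQO1 activity, and even established Keap1-directed activators barely induce it in LUHMES co-cultures grown this way. You could end up ranking noise, with the high baseline invisible in the fold changes.

1. Plate astrocytes without neurons in maintenance medium, your medium, and Neurobasal with 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin. Pre-incubate for 24 hours.
2. Apply 10 nM CDDO-Me or 0.1% DMSO for 30 hours.
3. Assay 1 and 2 µg protein, subtract the activity remaining with dicoumarol, and compare both baselines and induction.
4. If nothing induces, examine the stock, assay and replication. If only the smaller load shows induction, dilute your lysates.
5. If your medium alone fails, try the Neurobasal recipe ahead of dropping supplements or adding wells.

Success in astrocytes need not carry over to co-culture, so pilot the chosen medium there, and investigate the neurons if the response vanishes. Once differentiation and induction both hold, set replicate numbers from the pilot's scatter and rank the twelve.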